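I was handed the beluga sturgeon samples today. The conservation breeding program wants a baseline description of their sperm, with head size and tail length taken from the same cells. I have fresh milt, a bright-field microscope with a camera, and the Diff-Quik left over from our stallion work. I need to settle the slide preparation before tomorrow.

My instinct is to dip until tails appear, but in Russian sturgeon both Diff-Quik and plain eosin bloat heads before tails become clear. Fixing first doesn't rescue Diff-Quik, so I could build an oversized baseline.

I'll start with Spermac: kit fixative for 5 minutes, air-drying at 37 °C for 15, then a minute each in A, B and C, each followed by tap water. I'll image the dried smears at 1000×. I can't assume this carries over to beluga, so I'll check stained heads against unstained ones before doing the rest.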